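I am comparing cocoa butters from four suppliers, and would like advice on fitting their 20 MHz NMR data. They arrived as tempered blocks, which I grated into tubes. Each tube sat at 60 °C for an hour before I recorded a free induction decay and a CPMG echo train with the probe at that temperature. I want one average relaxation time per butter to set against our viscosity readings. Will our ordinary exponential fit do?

Yes, it will. Simple fits mislead when β/β′ crystals are present and an α Gaussian picks up signal that their own function misses. At 60 °C your butter is completely molten, so there is no crystal signal to misassign, whatever its earlier tempering. Fit the echo amplitudes to I(t) = I₀·exp(−t/T₂), using identical echo spacing and fitting ranges for all four butters. Liquid fat has a spread of relaxation times, so report T₂ as an effective average. If the residuals curve noticeably, use two exponentials and take their amplitude-weighted mean.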